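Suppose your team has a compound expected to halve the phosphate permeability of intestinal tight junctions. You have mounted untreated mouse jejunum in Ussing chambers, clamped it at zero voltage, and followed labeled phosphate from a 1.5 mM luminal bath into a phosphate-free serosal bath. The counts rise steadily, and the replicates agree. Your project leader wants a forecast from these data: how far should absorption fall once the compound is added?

First, run the same gradient backward in matched tissue, with labeled 1.5 mM phosphate on the serosal side and none in the lumen. At zero voltage, diffusion is equal both ways, so any absorptive excess estimates active transport. You cannot simply halve your original flux, because even a sparse, saturated carrier may move more phosphate than the junctions do at this concentration. Forecast a drop of half the reverse flux, or less if secretion or damaged edges contribute to it. Expect total absorption to halve only if the two directions match.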